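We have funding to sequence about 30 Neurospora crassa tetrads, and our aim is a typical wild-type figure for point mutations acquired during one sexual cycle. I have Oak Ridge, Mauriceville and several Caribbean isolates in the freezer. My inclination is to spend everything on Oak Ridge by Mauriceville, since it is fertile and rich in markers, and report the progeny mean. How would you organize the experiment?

Establish separately that each parent performs repeat-induced point mutation (RIP) before you commit the budget. Read its rid sequence and, where activity is unknown, run a pilot cross and look for strand-clustered C-to-T or G-to-A changes in that parent's own repeats.

Mauriceville (FGSC2225) is a natural rid mutant and largely lacks RIP, even opposite a proficient mate. Your proposed cross would look active because of Oak Ridge, yet its mean would be about half the proficient rate. Sequence inspection alone is insufficient, because the contribution of rid has not been separated from strain background.

Spread the tetrads over several crosses between proficient isolates, whose rates can differ widely. Sequence the parents and all four products. Score each 2:2 mutation once per ascus, identify its parent from nearby markers, and keep 3:1 events apart. Within duplicates, their 400 bp flanks and the remaining sequence, divide counts by the fraction of simulated mutations recovered. Each parent's rate is its corrected sum divided by its number of asci.

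Only proficient genomes belong in your typical figure. If you retain Mauriceville for its markers, give its rate on a separate line.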